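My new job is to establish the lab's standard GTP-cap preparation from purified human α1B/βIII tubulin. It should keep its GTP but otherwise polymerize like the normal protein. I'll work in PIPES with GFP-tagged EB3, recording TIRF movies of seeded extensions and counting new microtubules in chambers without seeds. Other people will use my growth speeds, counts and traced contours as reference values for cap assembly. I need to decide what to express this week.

Most people would express αE254Q and stop there, since glutamate to glutamine is the gentlest change that blocks hydrolysis. It would give me long-lived microtubules with uniform EB3, but all three reference values would be wrong. Speeds would be about half again too high, nucleation would be nearly threefold too fast, and the contours would be too curved. Everyone using my numbers would inherit those errors as supposed features of the cap.

Switching entirely to αE254N would only trade them for sluggish growth and segmented EB3 binding. What restores essentially normal assembly is using both, with Q making up just a fifth. An equal mix is tempting for convenience, but anything over 30% Q grows curved and discontinuously again. I don't need to correct for uptake, because each mutant incorporates roughly as supplied.

So I'll express both mutants and measure each stock's concentration carefully. The standard seeded reaction goes into our protocol book as 8 µM αE254N plus 2 µM αE254Q, with 1 mM GTP and 40 nM tagged EB3.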